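An antibody cocktail is intended to survey the mitochondrial respiratory complexes using one subunit apiece. When mitochondrial protein synthesis is impaired, however, the representative of complex IV may persist, possibly owing to its long life, while other subunits and enzyme activity decline.

Fate markers can mislead similarly in stem cells grown on tiny adhesive discs. Colonies induced when already crowded usually develop the proper central and peripheral cell types, but seldom the desired protrusion. Each indicator survives the failure that it is trusted to report.

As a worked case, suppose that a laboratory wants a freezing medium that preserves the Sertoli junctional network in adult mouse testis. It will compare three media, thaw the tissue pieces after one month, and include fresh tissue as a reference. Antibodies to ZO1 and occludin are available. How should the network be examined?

Preservation invites the same shortcut, because ingredients can remain after their arrangement is lost. Basal staining corresponds to the persistent subunit or the fate pattern, and an unbroken mesh to activity or shape. Reliance on that staining could approve a damaging medium.

The particular obstacle is orientation. Cross-sections intersect the mesh edge-on, and can show basal ZO1 and occludin together even when it is fragmented. Continuity should therefore be judged on whole-mount tubules stained for ZO1. Acquire confocal stacks through the near junctional layer and make maximum-intensity projections of several regions per sample. Require connected borders in the fresh reference, then compare the media for broken outlines.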